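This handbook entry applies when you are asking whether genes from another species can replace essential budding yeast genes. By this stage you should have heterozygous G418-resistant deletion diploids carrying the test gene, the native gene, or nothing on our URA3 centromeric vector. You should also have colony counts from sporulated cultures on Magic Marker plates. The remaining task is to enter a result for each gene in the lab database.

Entering calls straight from the plates could mislabel about a third of working genes as failures. Partial rescue, and even native rescue, can go unseen.

1. Accept clear positives after confirming plasmid dependence, since background colonies also grow.
2. Dissect all remaining constructs with both controls. A good native plate is no exemption, because it demonstrates only strong rescue. Expect to dissect at least half the genes.
3. Incubate on nonselective medium for a week, so that slow spores can appear.
4. Test all survivors, especially small or third ones. G418 resistance shows the deletion, growth without uracil shows the plasmid, and death on 5-FOA shows dependence. Rescue requires all three.
5. Start with twenty tetrads and reach about fifteen Ura+ wild-type spores, because these estimate how many deletion spores inherited plasmid.
6. Enter recurring rescue as "complements" ("partial" if consistently smaller than native) and its absence as "does not complement." Enter "unresolved" instead if either tetrad control fails, because the test is then uninformative.
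7. Keep both assays' results and compare them, because the miss rate is tentative and differs between labs.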